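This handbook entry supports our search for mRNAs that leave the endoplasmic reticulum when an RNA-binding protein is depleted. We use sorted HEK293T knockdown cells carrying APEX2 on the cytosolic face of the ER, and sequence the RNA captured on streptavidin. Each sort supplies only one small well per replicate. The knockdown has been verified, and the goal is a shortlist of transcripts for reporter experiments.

1. **Load cells with 5 mM biotin-aniline for 30 minutes at 37°C.** The customary 0.5 mM limits recovery, and sparse libraries can make random dropout resemble departure from the ER. Do not substitute 5 mM biotin-phenol, whose off-target labeling could hide real departures.
2. **Apply 1 mM hydrogen peroxide for 10 seconds.** This brief pulse gives useful yield.
3. **Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox.** Extract immediately, because the full reaction is toxic even though the probe is well tolerated. Treat with DNase before capture.
4. **Before committing sorted samples, compare 0.5 and 5 mM on spare cells by RT-qPCR.** The optimum is unproven. Keep 5 mM if recovery of a secretory mRNA, relative to input, rises while its ratio to XIST recovery holds.
5. **Sequence identically labeled cytosolic APEX2 controls for both conditions.** The ER surface is exposed to cytosol, so capture alone does not establish localization. Set enrichment cutoffs by ROC analysis of known positives and negatives.
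6. **Shortlist transcripts that reproducibly lose enrichment.** Confirm their movement by single-molecule FISH before building reporters.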